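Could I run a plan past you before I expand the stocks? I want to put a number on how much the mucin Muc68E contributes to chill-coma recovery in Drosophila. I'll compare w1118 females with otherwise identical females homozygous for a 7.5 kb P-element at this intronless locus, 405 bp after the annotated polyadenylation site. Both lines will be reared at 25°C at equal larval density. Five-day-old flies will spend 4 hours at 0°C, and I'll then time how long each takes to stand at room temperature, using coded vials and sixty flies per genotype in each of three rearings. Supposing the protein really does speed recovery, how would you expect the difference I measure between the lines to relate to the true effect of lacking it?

At first glance this is mutant versus matched control, so the delay in standing should measure the cost of lacking Muc68E. But where does the element actually sit? At 405 bp past the polyadenylation site, it leaves the promoter, coding sequence and 3′ UTR intact, so the flies should still make a complete message and normal protein. It could disturb a downstream regulatory element, but that is unlikely to abolish expression. I'd therefore expect little or no difference, badly underestimating the true effect, however many flies you time. Before expanding, get a coding deletion or CRISPR frameshift in the same background, because this line can't stand in for a null.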